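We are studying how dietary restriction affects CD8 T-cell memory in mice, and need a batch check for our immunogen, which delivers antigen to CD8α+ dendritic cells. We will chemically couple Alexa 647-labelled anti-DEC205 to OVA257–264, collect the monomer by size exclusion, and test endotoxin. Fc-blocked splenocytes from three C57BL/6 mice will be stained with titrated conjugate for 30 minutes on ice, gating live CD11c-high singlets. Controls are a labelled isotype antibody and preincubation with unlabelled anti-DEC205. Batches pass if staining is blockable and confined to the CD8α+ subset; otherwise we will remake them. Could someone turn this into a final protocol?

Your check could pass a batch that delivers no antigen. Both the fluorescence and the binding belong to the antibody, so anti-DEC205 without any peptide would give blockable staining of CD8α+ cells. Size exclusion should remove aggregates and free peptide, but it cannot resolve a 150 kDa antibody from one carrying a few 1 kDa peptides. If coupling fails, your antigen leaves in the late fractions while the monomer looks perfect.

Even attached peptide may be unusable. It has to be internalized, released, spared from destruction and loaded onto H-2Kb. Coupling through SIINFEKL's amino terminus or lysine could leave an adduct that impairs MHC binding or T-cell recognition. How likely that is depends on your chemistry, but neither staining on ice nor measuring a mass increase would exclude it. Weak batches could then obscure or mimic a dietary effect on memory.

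The opposite error matters too: could a correctly coupled batch fail? It could if the peptide adds its own binding, which a bare isotype would never reveal. Logic only raises that possibility. It took experiment to find that the minimal epitope can bind dendritic cells on ice, giving some CD8α− staining and incomplete receptor blockade. Support is limited and the binding partner is unidentified, but your rule risks rejecting good batches while passing empty antibody.

Prepare and stain the conjugate as planned, but compare it with an equally loaded isotype-peptide conjugate, testing both after 15 minutes with or without 15 µM free peptide. If the cargo binds, competition should largely clear the isotype signal and only partly reduce the targeted one. Do not remake for that pattern. Require instead a CD8α+ signal above the matched isotype that unlabelled anti-DEC205 reduces. To establish that the antigen is usable, confirm before the diet study that it primes OT-I cells in vivo better than the isotype conjugate.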